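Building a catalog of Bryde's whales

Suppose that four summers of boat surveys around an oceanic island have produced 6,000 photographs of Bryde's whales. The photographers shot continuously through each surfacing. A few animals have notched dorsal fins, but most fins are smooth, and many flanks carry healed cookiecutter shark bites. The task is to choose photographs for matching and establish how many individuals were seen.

Retain every frame with a readable feature, whatever its angle or distance. Healed bites are depressions and can show better obliquely, probably through shading, so the broadside rule used for fin outlines discards useful evidence. Missed matches then turn one whale into two.

Grade body marks by adding focus (1, 4, or 9) and contrast (1, 3, or 9), with lower scores better and 12 or more poor. Count angle and fin visibility only toward a separate fin grade. The oblique benefit remains unmeasured, so check it by matching a subset with and without those frames.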